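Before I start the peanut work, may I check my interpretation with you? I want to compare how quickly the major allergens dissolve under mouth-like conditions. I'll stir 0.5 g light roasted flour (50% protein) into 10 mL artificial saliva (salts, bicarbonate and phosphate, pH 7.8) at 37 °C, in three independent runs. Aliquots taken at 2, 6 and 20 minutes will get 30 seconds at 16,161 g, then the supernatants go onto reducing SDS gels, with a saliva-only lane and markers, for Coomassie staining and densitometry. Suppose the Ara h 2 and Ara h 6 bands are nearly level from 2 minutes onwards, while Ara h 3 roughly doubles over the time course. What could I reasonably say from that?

Let's start with the spin, since any flour left suspended would dissolve in SDS sample buffer and count as released protein. At 16,161 g, we can estimate that a one-micrometre particle sediments at roughly millimetres per second, so 30 seconds clears flour from a small aliquot. Finer aggregates could remain, but to mimic doubling they would have to build up until they rivalled the dissolved Ara h 3, which is unlikely.

Next we have the saliva. Bicarbonate can lose carbon dioxide during stirring, while flour pulls the pH down, and Ara h 3 solubility depends on pH. Phosphate and the protein itself should limit later drift, and a final pH reading would document that.

Then there is the stain. We have up to 25 mg/mL protein, so overloaded bands could look level, but ordinary dilution into the linear range handles this.

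We can reasonably say that the extractable Ara h 2 and Ara h 6 dissolve largely within about two minutes, while Ara h 3 continues dissolving over twenty. That fits small, soluble albumins and a large storage globulin. We cannot resolve rates before the first sample, and a plateau need not mean complete extraction from the flour.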